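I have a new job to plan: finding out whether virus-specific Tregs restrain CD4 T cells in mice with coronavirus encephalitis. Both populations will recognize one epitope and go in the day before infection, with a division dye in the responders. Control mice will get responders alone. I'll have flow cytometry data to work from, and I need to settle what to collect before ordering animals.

My instinct is to take the draining node once, early. But on day 3 the Treg recipients will have more responders there, with dimmer dye, even as numbers elsewhere fall. I'd be calling suppression a boost. Node counts then drop below controls on day 4 and exceed them on day 5, so my answer would depend on the calendar.

I need responders per organ, with Tregs gated out, for node, spleen and brain, read alongside node and spleen dye profiles. I'll order enough mice to harvest both groups on all three days.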